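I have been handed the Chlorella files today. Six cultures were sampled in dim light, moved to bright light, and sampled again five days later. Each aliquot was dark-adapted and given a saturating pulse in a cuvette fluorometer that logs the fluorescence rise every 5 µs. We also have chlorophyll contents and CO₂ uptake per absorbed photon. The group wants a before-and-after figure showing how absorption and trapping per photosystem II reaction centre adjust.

Pairing the samples takes care of differences between cultures, but what else changes over five days? Connectivity between photosystems might. The usual JIP-test reads trapping from the initial slope as though each unit worked alone. If closed centres pass excitation to open ones, that slope flattens and the fluxes come out low. A shift in connectivity could therefore create my trend or reverse it, in a cuvette just as in a leaf.

I need each trace's readings at 50, 100 and 300 µs, FJ at 2 ms, and the maximum Fm. From those I get:

- VJ = (FJ − F50)/(Fm − F50)
- W = (F100 − F50)/(FJ − F50)
- WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5)
- C = (WE − W)/[VJ × W × (1 − WE)]

I will calculate the standard fluxes with F50 as the origin, multiply them by that trace's 1 + C, and run the paired tests on both versions. Negative or extreme C values will send me back to the raw curves.

Reading curvature as connectivity is debated, and this correction rests on limited leaf work. I will plot both versions and see which fits our chlorophyll and CO₂ data.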